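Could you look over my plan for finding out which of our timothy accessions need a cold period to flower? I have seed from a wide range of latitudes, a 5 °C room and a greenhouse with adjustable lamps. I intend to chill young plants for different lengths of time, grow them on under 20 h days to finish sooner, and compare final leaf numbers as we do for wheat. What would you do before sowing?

Timothy can head weeks earlier after chilling while making almost the same number of leaves, so flat counts cannot rule out a response. Make heading your measurement. Also set the lamps to 16 h, since northern types that need cold at that daylength can flower without it at 20 h.

1. Give vegetative plants 0, 2, 10, 12 or 15 weeks at 4–6 °C in short days, timed to finish together. Include known northern and southern references.
2. Grow them at 15–20 °C for about 100 days, logging heading dates and every plant that fails to head.
3. Sort tillers into vegetative, elongating (palpable nodes, vegetative apex) and generative, dissecting uncertain ones. Calculate generative percentages separately for main and side tillers, because main tillers saturate first.
4. Report an accession as cold-requiring if only chilled plants head, facultative if cold advances or increases heading, and unresponsive if it changes neither. Attach the photoperiod to each label.

If nothing heads, retest with longer days. These settings rest on limited greenhouse evidence, so check that your references separate and repeat the run.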